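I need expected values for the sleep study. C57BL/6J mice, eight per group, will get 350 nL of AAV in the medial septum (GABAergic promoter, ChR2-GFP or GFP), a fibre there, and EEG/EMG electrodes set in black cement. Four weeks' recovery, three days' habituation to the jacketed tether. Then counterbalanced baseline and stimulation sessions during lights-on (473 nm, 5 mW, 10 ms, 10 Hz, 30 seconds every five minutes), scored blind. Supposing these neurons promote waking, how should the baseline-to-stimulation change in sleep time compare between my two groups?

Sleep time should fall from baseline to stimulation in the ChR2 mice and stay about the same in the GFP mice. Expect more waking, mostly at the expense of NREM sleep, with awakenings clustered during and just after the trains.

The size depends on how long each awakening lasts. There are 12 trains an hour, covering six minutes. If the mice sleep for roughly 60% of the light period, about seven trains an hour will arrive during sleep. If each produces 30 to 90 seconds of waking, the loss is roughly 4 to 11 minutes an hour, or 10 to 30% of baseline sleep, against about zero in controls. These are planning figures, and failed arousals or recovery sleep between trains would reduce them.

Could the light itself wake the mice? It would have to warm the tissue appreciably or be visible enough to disturb sleep. Pulses of 10 ms at 10 Hz give a 10% duty cycle, so 5 mW averages only 0.5 mW during a train. Warming should be roughly a tenth of a degree or so, with four and a half minutes to dissipate. The black cement and jacketed tether block most escaping light. Above all, the GFP mice receive identical illumination, so any remaining disturbance appears in both groups and drops out of the comparison. Light alone will not account for a difference between them.

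For the analysis, calculate stimulation minus baseline sleep for each mouse over matching clock times, then compare the eight ChR2 changes with the eight GFP changes. This is the group-by-session interaction, and if these neurons promote waking, it should show a larger drop in sleep in the ChR2 group.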